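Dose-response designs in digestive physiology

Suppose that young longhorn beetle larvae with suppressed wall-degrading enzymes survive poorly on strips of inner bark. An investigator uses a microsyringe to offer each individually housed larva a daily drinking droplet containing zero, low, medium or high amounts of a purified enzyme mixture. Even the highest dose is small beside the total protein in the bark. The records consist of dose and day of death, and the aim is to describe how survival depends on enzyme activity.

Each increase in dose delivers both more activity and more protein. Bark protein lies behind walls that these larvae open poorly, whereas protein in a droplet is immediately available. A rising survival curve may therefore partly reflect feeding, however trivial the dose looks against the bark's total protein.

Run two further series at the same protein masses and droplet volume, one with boiled mixture confirmed to be inactive and one with an unrelated protein such as albumin. At each dose, the difference between active and boiled mixture estimates the catalytic benefit. The difference between albumin and the zero dose estimates the general protein benefit. If boiled mixture beats albumin, look for residual activity or contaminants.

Plan for both added curves to lie between the baseline and the active curve. If you anticipate 30% survival at baseline and 80% at the top dose, provisionally assign its controls 55%. Resolving these narrower gaps takes roughly four times as many larvae per group. Evidence for the size of this effect is slender, so pilot the top dose first.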